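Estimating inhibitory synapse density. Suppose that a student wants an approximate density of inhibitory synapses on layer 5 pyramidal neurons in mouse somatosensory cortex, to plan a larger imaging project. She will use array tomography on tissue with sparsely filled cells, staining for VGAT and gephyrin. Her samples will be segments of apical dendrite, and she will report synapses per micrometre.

Whether gephyrin is an adequate marker depends on where the synapses lie. On pyramidal cell bodies in this cortex, it fails to reveal about a fifth to a third of inhibitory synapses. Laboratories differ on this point, so anyone counting on somata should check their own tissue by identifying synapses from presynaptic markers and GABA-A receptors, then scoring gephyrin.

The student's samples are dendrites, so that somatic loss does not enter her count. On dendrites, array tomography with gephyrin misses only about 10–15%, which is acceptable for a planning estimate. She can follow the standard procedure.

1. Cut ribbons of serial 70 nm sections, stain them, and image the fill, VGAT and gephyrin at constant settings. Align the images into a volume, and inspect it for folds or missing sections that would interrupt a dendrite.

2. Choose segments using only the fill. This prevents a preference for stretches with many bright puncta. Take segments from several cells in each of several mice, noting their distance from the cell body.

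3. Trace each segment and measure its length in three dimensions. A flat projection shortens any dendrite that runs obliquely through the block and so inflates the density.

4. Count a synapse wherever a gephyrin punctum on the filled shaft or one of its spines lies directly opposite a VGAT-positive bouton. Follow it through neighbouring sections so that it is counted only once.

5. Repeat the pairing with one channel shifted, to see how often puncta meet by accident. True pairs should far outnumber these.

6. Divide the count by the traced length, and average within each animal before combining animals.

She should describe the result as an approximate dendritic density based on VGAT and gephyrin, mention the small expected shortfall, and use it to plan the larger project.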